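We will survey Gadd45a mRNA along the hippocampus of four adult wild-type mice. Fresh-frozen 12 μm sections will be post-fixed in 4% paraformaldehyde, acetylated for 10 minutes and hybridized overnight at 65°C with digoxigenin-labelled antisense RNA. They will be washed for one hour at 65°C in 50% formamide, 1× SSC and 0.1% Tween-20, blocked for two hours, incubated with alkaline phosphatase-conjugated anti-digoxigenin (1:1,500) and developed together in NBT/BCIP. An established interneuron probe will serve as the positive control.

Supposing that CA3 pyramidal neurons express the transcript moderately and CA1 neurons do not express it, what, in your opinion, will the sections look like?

Let's follow the message from cell to colour. Freezing preserves it, and paraformaldehyde holds it in the cell bodies. Some may be lost before fixation, but we have no reason to expect that to favour either subfield, and the interneuron probe will reveal any serious degradation.

Next the probe goes on. Could it stick to the tightly packed CA1 cells, or pair with Gadd45b or Gadd45g? To mislead us, that binding would have to rival a moderate true signal. Acetylation reduces charge-based sticking, and the hot formamide wash should strip hybrids with such divergent relatives, so we expect a faint tint at most.

Finally, the bound antibody's phosphatase turns NBT/BCIP into an insoluble precipitate that stays where it forms. Tissue phosphatase could add colour, particularly in vessels, but little should survive a night at 65°C in hybridization buffer.

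We should therefore see a moderate blue-purple band following the CA3 pyramidal layer, with stained cytoplasm around paler nuclei, fading towards a CA1 layer at or near background. The neuropil should be pale, and the control sections should show scattered dark interneurons. Our supposition leaves the appearance of CA2 and the dentate gyrus open.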